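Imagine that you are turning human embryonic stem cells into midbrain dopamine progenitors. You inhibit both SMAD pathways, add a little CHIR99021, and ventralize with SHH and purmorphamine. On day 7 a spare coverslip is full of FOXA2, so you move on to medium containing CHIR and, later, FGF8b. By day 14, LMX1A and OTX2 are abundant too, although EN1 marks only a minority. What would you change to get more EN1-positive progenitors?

Many of you will say WNT or FGF8, and both matter. But look at what left the medium on day 7. You took FOXA2 as permission to end Hedgehog stimulation, and FOXA2 comes on well before midbrain identity is complete. Keeping purmorphamine present can recruit many more EN1-positive cells while the FOXA2, LMX1A and OTX2 percentages barely move. Watch only those three, and you will conclude that the extra week did nothing.

So let EN1 decide. Start 2 µM purmorphamine on day 1, withdraw it from half your wells on day 7, and continue it in the rest. Keep every other ingredient the same and harvest everything on day 14. Then ask what share of all nuclei contain both EN1 and LMX1A. Take the schedule that reliably raises that share without costing you FOXA2 or OTX2. Anterior hindbrain also expresses EN1, so require OTX2 in those same cells, with little GBX2 or KROX20.

Do this in at least three differentiations, because the evidence is slim and the mechanism has not been established.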